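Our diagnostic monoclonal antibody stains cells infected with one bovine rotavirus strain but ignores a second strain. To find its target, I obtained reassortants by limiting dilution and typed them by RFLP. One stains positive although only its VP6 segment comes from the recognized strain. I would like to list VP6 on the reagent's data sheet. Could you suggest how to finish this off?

Hold the data sheet until you have sequenced all eleven segments of the stock you stained with, plus both parents. A dilution clone can retain both versions of a segment, plentiful enough to show in Sanger traces yet missed by RFLP. Your staining could come from that overlooked version. Look for overlapping peaks at successive positions that distinguish the parents, and note new amino acid changes, which could alter binding. Then pick fresh plaques, genotype them and stain again. List VP6 once staining tracks it in verified clones, including independently derived ones.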